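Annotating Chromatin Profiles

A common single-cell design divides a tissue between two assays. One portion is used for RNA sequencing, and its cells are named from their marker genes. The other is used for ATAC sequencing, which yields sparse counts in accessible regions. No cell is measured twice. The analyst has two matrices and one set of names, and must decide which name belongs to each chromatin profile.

Build the joint embedding without cell-type labels, using GLUE or bindSC, then assign each ATAC cell by a vote of its 30 nearest RNA neighbors. Training an RNA-label classifier into the embedding may tidy the RNA clusters, but it usually fails to improve transfer. In GLUE it tends to reduce accuracy, even on shared types. Some methods, notably scDML, do benefit, so judge supervision method by method. Add it only when it beats the unsupervised version on independently annotated ATAC cells from held-out donors by more than run-to-run variation.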